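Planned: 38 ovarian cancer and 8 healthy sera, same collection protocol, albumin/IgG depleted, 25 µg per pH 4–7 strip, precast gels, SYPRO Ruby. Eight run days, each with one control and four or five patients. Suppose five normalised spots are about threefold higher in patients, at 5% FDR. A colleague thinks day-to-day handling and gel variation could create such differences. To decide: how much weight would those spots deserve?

The obvious reading is that these five spots are more abundant in the patients' sera. Handling could undo that if patients and controls were run on different days, but every day includes both, in nearly the same proportion. A poor run or strong stain therefore affects both groups, and normalisation removes much of it. Remaining gel variation adds scatter, which the statistical test already weighs, and is very unlikely to favour patients threefold across eight days. Run day can be included as a blocking factor. The obvious reading holds: the spots deserve substantial weight as real group differences, and merit identification by mass spectrometry and validation in independent sera.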